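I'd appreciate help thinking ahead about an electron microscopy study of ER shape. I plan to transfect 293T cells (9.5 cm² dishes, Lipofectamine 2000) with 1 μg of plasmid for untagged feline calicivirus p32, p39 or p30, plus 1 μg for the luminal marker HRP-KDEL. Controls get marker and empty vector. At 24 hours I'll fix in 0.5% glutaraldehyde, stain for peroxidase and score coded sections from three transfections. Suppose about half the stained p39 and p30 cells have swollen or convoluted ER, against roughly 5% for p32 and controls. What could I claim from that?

Let's begin with what HRP-KDEL staining relies on. It is a method for cultured mammalian cells, which can fold the enzyme, supply its haem and retrieve it through the KDEL receptor. It also needs little competing peroxidase and a sample thin enough for fixative and substrate to penetrate. A 293T monolayer meets those conditions, and 0.5% glutaraldehyde is a reasonable compromise between preserving membranes and keeping the enzyme active.

Could fixation or overexpression itself swell the ER? Both can, but we would need them to affect half the cells in just two groups. Our marker controls get the same processing and total DNA and sit at 5%, as do cells given p32. A general artefact is therefore far too small, although we should confirm p32 expression before calling that protein inactive.

Next, we are selecting cells by the marker, while the viral proteins are untagged. Plasmids delivered together mostly enter the same cells, and any stained cells lacking viral protein would dilute the effect. If badly disrupted cells lost their staining, we would again undercount. Neither plausibly creates a tenfold excess, so we simply report the frequency among stained cells.

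We could therefore claim that p39 and p30 are each sufficient, without other viral proteins, to alter ER ultrastructure in marker-expressing 293T cells at 24 hours, with swollen or convoluted ER in about 50% of stained cells against about 5% of controls. The luminal stain supports the ER origin of those membranes, and p32 transfection produces no detectable change under these conditions. That makes p39 and p30 good candidates for remodelling membranes during infection. We would not yet have shown that they bend membranes directly, or that these structures are the replication compartments of infected feline cells.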